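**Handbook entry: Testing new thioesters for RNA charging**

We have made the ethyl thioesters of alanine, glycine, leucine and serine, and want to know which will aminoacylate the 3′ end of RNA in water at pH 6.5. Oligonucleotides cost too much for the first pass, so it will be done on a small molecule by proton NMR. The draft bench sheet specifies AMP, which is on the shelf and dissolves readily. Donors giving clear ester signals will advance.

The AMP on the bench sheet carries a phosphate monoester, which can hold two negative charges, whereas RNA's last residue carries a singly charged diester. The monoester strongly suppresses this reaction, so useful donors could look inactive. A raised diol pKa is the likely cause, though that is inferred from reactivity trends.

1. **Replace AMP with unprotected adenosine.** This choice matters most, because nucleosides react comparably to diesters. The free 5′-hydroxyl barely competes. ADP and ATP share AMP's handicap, and glycerol does not react.
2. **Mix 20 mM adenosine with 200 mM thioester in 0.5–1 M MES, pH 6.5, at room temperature.** If the adenosine will not dissolve, use 2 mM. Leave the donor's amine free, since N-acylation blocks transfer. Working at pH 8–9 gains speed but costs yield, selectivity and ester stability.
3. **Record spectra for at least a day.** From H1′ integrals, yield = (2′-ester + 3′-ester + bis-ester) / all nucleoside species. Alanine should give roughly 20–25%, making it a useful check on the setup.
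4. **Run 2′-deoxyadenosine and 2′,3′-dideoxyadenosine.** Both should barely react if acylation depends on the diol.
5. **Include one AMP tube.** Other labs have had mixed results, so check the size of its penalty in our conditions.
6. **Retest hits on labelled RNA annealed to its complement.** Pairing suppresses acylation of internal 2′-hydroxyls, which would inflate the yield. Close rankings may shift, and overhangs or catalytic folds alter yields.
7. **Use cold denaturing gels near pH 5 to preserve the esters.** A control duplex whose labelled strand ends in a 3′-phosphate should show almost no product.

Before adapting this entry to enzymes, organic solvents or donors strong enough to acylate phosphates, compare a nucleoside, a monoester and a diester against a short RNA.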